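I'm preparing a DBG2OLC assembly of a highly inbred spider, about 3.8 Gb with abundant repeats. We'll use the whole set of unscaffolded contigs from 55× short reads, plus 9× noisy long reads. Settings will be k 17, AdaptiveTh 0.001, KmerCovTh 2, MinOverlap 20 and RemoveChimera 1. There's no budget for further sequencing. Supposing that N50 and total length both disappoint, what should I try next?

The usual suspect would be heterozygosity splitting the assembly, but that's unlikely in so inbred a line.

Look instead at the fact that everything produced by one stage becomes a clue for the next. Clues vary in value. Those shared by many unrelated objects generate spurious associations, and loosening the matching rules tends to admit still more of them.

In your pipeline, the clues are contigs and the objects are long reads. Excessively deep contigs are probably several repeat copies merged into one, so they would associate reads from different chromosomes. Very shallow contigs are often mistakes, and tiny ones contribute little. You could get a small, broken assembly and wrongly decide that 9× is hopeless.

Leave the settings alone for now, including chimera removal, and prune the contigs. Make a scatter plot of depth against length, and take the band occupied by long contigs as single-copy. Delete everything shorter than about 300 bp, below half the central depth or above 1.5 times it. This may remove the great majority of entries and around two-fifths of the bases, but that DNA can re-enter through the long reads.

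Rerun with `LD 0`, so that the compressed reads are rebuilt, and treat your first attempt as the control. Both N50 and total length can rise. If they do, check BUSCO and read mapping, since misjoins and duplication can inflate them, and then fine-tune the cutoffs from the plot.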